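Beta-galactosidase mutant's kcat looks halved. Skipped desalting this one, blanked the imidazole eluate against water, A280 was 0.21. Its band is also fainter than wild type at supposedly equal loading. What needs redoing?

Redo the protein concentration first, because the mutant's kcat may well be normal. Imidazole elution buffer can contribute 0.1 or more at 280 nm, depending on its grade and concentration, and a water blank leaves that in. If about half of your 0.21 was buffer, you used half as much enzyme as you thought, which explains both the halved kcat and the fainter band.

The quickest check is to read the same batch of elution buffer against water. A reading near 0.1 accounts for the whole effect. For a number you can report:

- Desalt the mutant into the same buffer as wild type, spin out any aggregate, and read both against that buffer. For the E. coli enzyme, even a true A280 of 0.21 is only about 0.1 mg/mL, so use a 1 cm cuvette and concentrate the sample if needed.
- Measure the original eluate by Bradford, which tolerates imidazole well, using your desalted wild type as the standard and matching the buffers. Avoid BCA, since imidazole interferes at elution concentrations.
- Recalculate kcat from your existing rates by multiplying it by the old concentration divided by the corrected concentration of that eluate. This correction leaves Km unchanged.
- Run one fresh substrate curve with the desalted mutant beside wild type, with the same magnesium and sodium concentrations, since both affect activity. Rerun the gel at the corrected loading too.

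If the bands now match and the kcat values agree, the mutation has no detectable effect on turnover and you don't need a new prep. If the mutant band is still faint, look for contaminating bands or nucleic acid (an A260/A280 well above 0.6), and either purify further or quantify the full-length band against a wild-type dilution series. If kcat stays halved with matched bands and buffers, the drop is probably real and worth confirming with an independent prep.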